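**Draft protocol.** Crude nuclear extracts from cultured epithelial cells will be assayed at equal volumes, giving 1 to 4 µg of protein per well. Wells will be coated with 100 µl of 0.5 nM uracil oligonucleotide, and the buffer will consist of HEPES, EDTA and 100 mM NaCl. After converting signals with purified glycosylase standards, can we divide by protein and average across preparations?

**Comments.** Dividing assumes that twice as much crude material gives twice the response. That fails when a sample supplies its own inhibitor. In sugar analysis, for instance, nucleic acids recovered with chondroitin sulfate hinder the enzyme meant to shorten it.

Your extracts supply DNA-binding proteins, which probably shield the sparse substrate. Expect feeble cleavage that worsens beyond about 0.5 µg, so the most concentrated preparations could rank lowest. Competitor DNA is needed to restore proportionality before you normalise.

1. Add herring sperm DNA at 1 µg/ml to the buffer for both extracts and standards.
2. Test 0.5, 1, 2 and 4 µg, avoiding readings near the calibration plateau.
3. If activity per microgram declines, add excess purified enzyme to extract-treated wells before alkali. Less cleavage than in extract-free wells suggests that the competitor needs titrating.
4. Divide and average only over loads where activity per microgram is constant.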